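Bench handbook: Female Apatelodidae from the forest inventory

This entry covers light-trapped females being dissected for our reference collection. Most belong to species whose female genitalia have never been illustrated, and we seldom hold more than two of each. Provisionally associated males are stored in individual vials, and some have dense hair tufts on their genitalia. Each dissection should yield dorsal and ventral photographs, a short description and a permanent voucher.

Photograph the terminalia before you clean or extend them. In Mimallonidae, pouches beside the papillae anales can hold loose setae, apparently from the male, and extension alone can expel most of them. The evidence is slight, and apatelodids may differ, but a finished preparation cannot show what has fallen out.

1. Inspect the male's valve bases, membranous pockets and storage fluid. Photograph any thick, loose setae with little handling, since they are your reference.
2. Ease the macerated female abdomen into clean water or dilute ethanol. Use separate dishes and tools for each sex to prevent contamination.
3. **Before brushing, squeezing or flushing, photograph the retracted terminalia.** Take submerged dorsal and ventral focus stacks, removing only obstructing scales. Aim for publication quality, because this state cannot be restored.
4. Note each pouch's position and fullness. Specify the animal's left and right, since ventral views reverse them.
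5. Under the microscope, slowly brush the soft segments rearward to extend them. Save anything released in one labeled microvial per side to preserve its origin. If no pouches or lodged material appear, finish routinely.
6. Repeat both views, which now show how the pouches relate to the apophyses posteriores. Compare the image sets to detect losses.
7. Compare the length, thickness and shape of recovered setae with those of both sexes. Look for sockets, which would suggest they grew in the pouch.
8. Clean, stain lightly and take final photographs, sparing sacs on the apophyses. Inspect the walls of both pouches, because uneven filling mimics asymmetry.
9. Store the preparation in glycerol with its saved contents. Describe anatomy and contents separately, and publish both states if they differ.

Matching setae suggest transfer during mating, but do not establish function, number of matings or conspecificity. Empty pouches do not prove virginity.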